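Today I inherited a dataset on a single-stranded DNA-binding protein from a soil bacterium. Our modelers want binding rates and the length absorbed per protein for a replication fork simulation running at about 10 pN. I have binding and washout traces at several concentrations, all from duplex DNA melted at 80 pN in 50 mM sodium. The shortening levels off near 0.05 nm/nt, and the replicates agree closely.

The usual route is to divide shortening per nucleotide by proteins bound per nucleotide, but that assumes all the lost length went into the protein. These tethers probably still carry a slack complementary strand. If protein couples the two, each takes half the force and relaxes. I could hand over a compaction that is an order of magnitude too large for this force, however good the replicates look.

First, I will fit bare single-stranded DNA in our buffer to

x(F) = L[coth(2pF/kT) − kT/(2pF)](1 + F/S).

For now, I can take contour length L = 0.565 nm/nt, persistence length p = 0.72 nm, stretch modulus S = 800 pN and kT = 4.11 pN·nm.

Second, I compare. Full coupling predicts x(80) − x(40) ≈ 0.60 − 0.55 = 0.05 nm/nt, matching our plateau. Coupling is now my leading explanation, though I have not observed it directly. The calculation would not apply if the complement had left, both strands were already taut, or we had base-paired S-DNA, which higher salt favors.

Third comes the deciding experiment. I will attach both beads to one strand, remove the other with exonuclease, check the bare curve against the model, and repeat at 80 pN in the same buffer. If most of the shortening goes, it needed the second strand.

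Fourth, I must rule out sparse binding on that new tether. Washout gives koff, and the observed binding rate at concentration c gives kon = (kobs − koff)/c. Occupancy is c/(c + koff/kon). If binding is irreversible, an oligomerization-deficient mutant should help, and would also test whether coupling needs oligomers.

Fifth, I will measure the single strand at several forces down to 10 pN, since tension suppresses compaction. Equilibrating at high force and fitting a rapid release will separate contour length from persistence length. Below about 10 pN, I must allow for lengthening as secondary structure is disrupted.

The modelers will get lengths from those measurements. The old rates may be usable if both substrates agree, but that agreement would not rescue the old amplitudes.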